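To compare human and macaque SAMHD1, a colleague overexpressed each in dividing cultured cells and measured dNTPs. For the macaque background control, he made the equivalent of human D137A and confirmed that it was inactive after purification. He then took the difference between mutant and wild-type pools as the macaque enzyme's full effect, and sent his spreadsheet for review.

An allosteric SAMHD1 mutant can look dead in a tube yet lower dNTPs when overexpressed. Human D137A can land between empty vector and wild type, so this subtraction may understate the macaque enzyme's effect. He should repeat with empty vector and the equivalent of catalytic mutant D207N at matched expression, verify that those two agree, and measure depletion from that baseline. The human findings vary by lab and may not transfer to macaque, so he should keep his original mutant as a test sample and see where it falls.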